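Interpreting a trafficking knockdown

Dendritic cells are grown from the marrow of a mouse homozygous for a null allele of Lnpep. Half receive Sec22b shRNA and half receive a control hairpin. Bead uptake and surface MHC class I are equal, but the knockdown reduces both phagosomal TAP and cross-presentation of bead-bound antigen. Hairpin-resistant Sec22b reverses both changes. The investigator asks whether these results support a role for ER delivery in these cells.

Read the results in the usual way, as support for a role of ER delivery. In wild-type cells, Sec22b shRNA can deplete storage endosomes marked by insulin-regulated aminopeptidase (IRAP) and syntaxin 6 while sparing ER and lysosome markers. Because IRAP loss itself speeds phagosome maturation and impairs cross-presentation, one would first plot both markers against residual Sec22b per cell. Here, however, Lnpep encodes IRAP, so neither group has any to lose. Normalize phagosomal TAP and presentation to the control hairpin, and report them with the rescue and the genetic background.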